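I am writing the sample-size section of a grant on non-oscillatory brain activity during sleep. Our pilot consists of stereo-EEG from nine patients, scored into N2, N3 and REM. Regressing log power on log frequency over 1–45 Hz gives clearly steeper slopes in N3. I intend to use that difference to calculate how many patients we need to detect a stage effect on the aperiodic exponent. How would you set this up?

A quick calculation from those slopes would promise power for an exponent difference that is probably negligible. The spectrum bends at a lower frequency in N3, which tilts a regression line. Once the bend is modelled, N2, N3 and REM have almost the same exponent. Switching to 30–45 Hz slopes, often steepest in REM, would not predict it either.

Build the grant around knee frequency. Refit the pilot using log10 P(f) = b − log10(k + f^χ), with peaks, and take k^(1/χ) for each patient and stage.

Convert anticipated Cliff's δ values with d = √2·Φ⁻¹((δ+1)/2), where Φ⁻¹ is the standard normal quantile function, assuming normality and equal variances. Think of d as roughly 2 for the knee in N3 against either other stage, an uncertain 1 for REM against N2, and only 0.1 for χ. These are tentative sizes for region-level values, so budget for smaller patient-level effects and check them against your pilot. Make similarity of χ a secondary aim, with an equivalence margin stated in advance.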